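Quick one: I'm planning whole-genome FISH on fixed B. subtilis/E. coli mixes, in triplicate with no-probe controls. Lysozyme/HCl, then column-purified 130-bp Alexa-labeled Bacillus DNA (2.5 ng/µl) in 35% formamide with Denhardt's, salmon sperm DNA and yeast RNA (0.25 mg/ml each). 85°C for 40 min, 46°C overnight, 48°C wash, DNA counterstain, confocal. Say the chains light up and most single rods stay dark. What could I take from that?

My first worry is that labeled DNA could stick to cells regardless of sequence, which a no-probe control can't reveal. But salmon DNA and yeast RNA together outweigh the probe 200-fold, Denhardt's blocks further sites, and the column removes free dye. The dark rods also saw the same probe. Sticking would have to survive blocking and washing while strongly favoring Bacillus. Its different wall makes that possible, but unlikely to dominate.

Can real hybridization supply enough light? The probe is roughly 30 nM, spread over about 30,000 genomic segments, so each is near 1 pM. At a rough 10⁵ to 10⁶ per molar per second, an overnight incubation fills around 0.5 to 5% of accessible sites. That is far from saturation, but still up to hundreds or thousands of fragments per chromosome, enough for confocal detection. Probe reannealing runs on a similarly slow timescale, so it won't exhaust the supply early.

I also wonder about surviving rRNA, whose abundance could let it contribute even though its genes make up only about 1% of the probe. It is conserved enough that a dominant contribution should give E. coli some signal too, so dark, counterstained rods argue against troublesome cross-reaction.

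I would take the result as good evidence that the probe hybridizes preferentially to B. subtilis and distinguishes it from E. coli in this mix. The few bright single rods are probably unchained Bacillus, which pure-culture slides would confirm, since shape is an imperfect identifier. It wouldn't yet show discrimination between close relatives.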